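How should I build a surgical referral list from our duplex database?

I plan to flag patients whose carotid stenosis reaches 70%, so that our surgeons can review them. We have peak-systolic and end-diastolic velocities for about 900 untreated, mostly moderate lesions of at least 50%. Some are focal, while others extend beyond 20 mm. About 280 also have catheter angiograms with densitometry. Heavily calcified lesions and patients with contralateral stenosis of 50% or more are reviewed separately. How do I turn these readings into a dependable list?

Best answer: Build the list with your validated velocity criteria, record length, and confirm borderline cases with other imaging.

Velocity alone may make a long lesion look tighter than it is. Longer de novo stenoses can read slightly faster, more clearly from a tentative 7 mm or so. Length might raise velocity, or long plaques might just be tighter or rougher. Results differ between labs, so test this in your catheterized patients before altering any referral.

1. Measure total length, L, in mm, in diastole, using the angiographic view where it is longest.

2. Take minimal lumen area, A, in mm², from densitometry. Assuming a circle from the diameter can nearly halve it.

3. Set some patients aside for testing. In the rest, fit log PSV = c + p log A + q log L, where PSV is peak-systolic velocity. You may need 200–300 lesions, and you are looking for a clearly positive q.

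4. Fit PSV and end-diastolic velocity (EDV), in m/s, against L/A. Starting formulas are PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63, but these come from one scanner and may not transfer. The ratio may fit well merely because it contains 1/A, and better grading isn't established.

5. Confirm that duplex lengths agree with angiography, since most of your patients have only duplex.

6. The first correction to try is solving your local fit, PSV = a × L/A + b, to give A = a × L/(PSV − b). This works only above b and is unstable near it. The starting formulas have limits of 2.02 for PSV and 0.63 for EDV.

7. Check that this grades the held-out patients better than velocity alone.

Never remove someone with a long stenosis from the list without that validation, because they could miss needed treatment. If every check passes, add the correction as a supplement. If the effect is absent or reversed, drop the formulas, and if it is uncertain, record length and leave the list as it stands.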